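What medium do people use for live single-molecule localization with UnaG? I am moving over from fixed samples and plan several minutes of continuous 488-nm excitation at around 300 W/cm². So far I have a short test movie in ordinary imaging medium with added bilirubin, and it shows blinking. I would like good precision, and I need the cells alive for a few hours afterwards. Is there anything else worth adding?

What stands out is minutes at 300 W/cm² with nothing removing dissolved oxygen. Under that light, aerated medium is the harsher choice: cells can stop moving, and UnaG goes dark roughly five times sooner, often before you can detect it. Although the dark state comes from photo-oxidation, a scavenger plus bilirubin sustains blinking, raises photon yield and protects the cells.

Use phenol-red-free, high-glucose DMEM with 75 mM HEPES (pH 8) and 2% w/v glucose. Supplement it just before you start with glucose oxidase at 560 µg/mL, catalase at 400 µg/mL and bilirubin at 0.3–1 µM. Don't skimp on HEPES or volume, because the reaction makes acid. Frames longer than 150 ms give the best precision. If spots crowd together, use less bilirubin, since letting air in wastes photons. Return to growth medium when you finish.

Three hours' survival after up to 15 minutes of light is a reasonable expectation, though it rests on one cell line. Test yours against unlit cells, looking at internal movement as well as shape and viability dye, and compare photon counts with and without enzymes. Oxygen-dependent biology may not behave normally.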